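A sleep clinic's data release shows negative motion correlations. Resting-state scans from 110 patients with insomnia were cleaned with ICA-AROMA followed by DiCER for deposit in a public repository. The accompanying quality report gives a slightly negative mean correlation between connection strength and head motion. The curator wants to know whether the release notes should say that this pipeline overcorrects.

That negative value rests on one random ICA initialization per scan. The resulting variation does not vanish across patients, and DiCER magnifies it, so identical scans could give a positive mean tomorrow. Resampling patients cannot reveal this.

Reprocess the cohort about ten times from ICA-AROMA onward with different logged seeds, confirming that the components change. Recalculate tissue signals, DiCER regressors, connectivity and motion correlations each time, leaving settings untouched. Put the mean and range across runs in the notes. If the range crosses zero, the original sign does not establish consistent overcorrection.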